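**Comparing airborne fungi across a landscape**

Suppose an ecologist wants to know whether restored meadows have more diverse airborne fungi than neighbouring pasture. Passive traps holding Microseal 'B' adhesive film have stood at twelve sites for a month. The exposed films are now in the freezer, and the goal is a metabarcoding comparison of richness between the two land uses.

Richness estimates depend first on recovering the DNA, so bead-beat the film itself. Extracting the dried residue of an acetone or ethanol soak can leave nothing to amplify, making a rich site look barren.

Loosely fold a 3 × 1 cm strip, keeping its adhesive accessible, and beat it in a PowerSoil Pro tube with 800 µL of lysis buffer before purifying. Yield should resemble that of free spores, provided the adhesive stays intact, as this one does. Few species have been validated, so compare known spore loads with and without film before sequencing.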